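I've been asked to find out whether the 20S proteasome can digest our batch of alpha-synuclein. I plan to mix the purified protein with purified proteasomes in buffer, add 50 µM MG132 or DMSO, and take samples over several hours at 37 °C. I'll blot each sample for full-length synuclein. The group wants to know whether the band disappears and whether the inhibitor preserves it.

Is there anything that would stop me from taking these bands at face value? MG132 at this concentration does mislead in chicken LMH cells, where a 24-hour exposure reduces the mRNA for CMV-driven serum amyloid A and depletes the protein. A blot from those cells mixes changes in supply with changes in destruction, which is why it needs a transcript measurement beside it.

My tubes, though, will hold two purified components in buffer. Nothing is being transcribed or translated, and every synuclein molecule is there from the moment I pipette it. Whatever lies behind the mRNA loss in cells, it has nothing to act on here. RT-qPCR would have nothing to measure.

So I'll run the standard assay. Each reaction gets the same amount of substrate and solvent, and I'll include a tube without proteasomes. I'll express each band as a fraction of its time-zero signal. If synuclein disappears with proteasomes and MG132 slows that loss, I'll report that the proteasome degrades it in this reaction.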